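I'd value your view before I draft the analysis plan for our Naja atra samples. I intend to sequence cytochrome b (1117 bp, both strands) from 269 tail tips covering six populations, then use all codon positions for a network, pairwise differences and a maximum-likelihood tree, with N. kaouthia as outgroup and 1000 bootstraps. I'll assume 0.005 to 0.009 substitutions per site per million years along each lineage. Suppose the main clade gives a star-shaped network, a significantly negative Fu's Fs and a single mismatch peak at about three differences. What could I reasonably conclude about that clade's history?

Mismatch analysis was developed for mitochondrial variation within species. It assumes little recombination, few repeated substitutions at the same site and approximately neutral variation, so the question is whether this clade has those properties.

Cytochrome b is effectively nonrecombining, but its fast third positions could overwrite earlier changes. To matter, this would have to hide a substantial share of the differences. Three differences in 1117 bp is only 0.27% divergence, and even if all fell among the roughly 372 third positions, divergence there would be under 1%. Repeated hits might add an occasional network loop, but could not plausibly create the star or appreciably shift the date. They matter more on the branch to N. kaouthia, where a suitable substitution model can accommodate them. All codon positions can stay.

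Neutrality is less certain, because a mitochondrial selective sweep can leave the same pattern as population growth. Expansion is the usual and more economical reading, especially if the common haplotype is geographically widespread, but nuclear markers would be needed to separate the two. The network, Fs and mismatch peak all describe one genealogy and are not independent confirmations.

For dating, the peak approximates tau, which equals 2ut, where u is the rate for the whole sequence. The stated per-lineage rates give u of about 5.6 to 10.1 substitutions per million years. With tau near three, t is roughly 270,000 to 150,000 years.

The reasonable conclusion is that the main clade's maternal lineages expanded from a relatively small ancestral population roughly 150,000 to 270,000 years ago, in the late Middle Pleistocene and well before the last glacial maximum under this clock. The final estimate should use fitted tau and its confidence interval, which will widen that range too much to identify a particular glacial cycle. Weak bootstrap support within the clade is expected with so few differences.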